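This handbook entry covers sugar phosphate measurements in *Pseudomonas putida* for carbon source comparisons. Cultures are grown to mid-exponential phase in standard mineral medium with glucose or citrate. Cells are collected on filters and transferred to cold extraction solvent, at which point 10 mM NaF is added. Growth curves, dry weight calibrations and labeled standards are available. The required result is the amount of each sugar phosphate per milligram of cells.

Use the cell extract as usual. A day or two of growth in fluoride can damage membranes and leave a charged product mainly in the medium. Here fluoride arrives only during extraction, so anything released stays in the sample.

1. Filter and quench within seconds, because these pools turn over rapidly.
2. Include labeled standards in the solvent to correct for losses.
3. Clear the extract and quantify against standards in the same solvent, because salts affect the signal.
4. Multiply concentration by extract volume and divide by dry weight, so that cultures are comparable.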